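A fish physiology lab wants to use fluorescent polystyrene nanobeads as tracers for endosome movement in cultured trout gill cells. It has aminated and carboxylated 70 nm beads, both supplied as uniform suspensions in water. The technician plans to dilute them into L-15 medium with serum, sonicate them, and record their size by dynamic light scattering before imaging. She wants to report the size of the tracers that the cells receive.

The measured size reflects the stock, the medium and the mixing together. A stock polydispersity index (PDI) below about 0.08 largely removes the first as a source of clusters. A sonicated sample cannot separate the remaining two, because sonication can itself aggregate aminated polystyrene in serum-containing medium, even when carboxylated beads are unaffected. Zeta potential cannot separate them either, as nearly neutral beads may initially stay single.

The necessary control is thus the same dilution without sonication. Halve each preparation, vortex one half and sonicate the other, then read both promptly with an L-15 and serum blank. Extra broadening after sonication alone means that step should go. Two poor halves call for reviewing medium, concentration and stock. Findings from other beads and media may not transfer, so let this comparison decide.

Select the mildest handling that consistently gives a main peak near bead size and a PDI of about 0.2 or less. Since doubling diameter raises small-particle scattering roughly 64-fold, check by electron microscopy how common clusters really are. Prepare aminated tracers fresh, and measure again after the full imaging period.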